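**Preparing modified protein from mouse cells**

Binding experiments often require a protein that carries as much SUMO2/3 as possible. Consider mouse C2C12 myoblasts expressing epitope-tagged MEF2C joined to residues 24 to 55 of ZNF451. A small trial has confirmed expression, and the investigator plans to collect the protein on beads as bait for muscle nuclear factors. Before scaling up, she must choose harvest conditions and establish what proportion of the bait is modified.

Grow and harvest the cells without a proteasome inhibitor. Because SUMO chains can mark proteins for destruction, MG132 looks like a way to raise the yield, yet it can lower the modified share. Inhibited cells accumulate SUMO2/3 on other proteins, and the free pool shrinks. This probably hampers the module, which needs one SUMO to transfer and a second on the back of the E2 enzyme.

Begin with 24 to 48 hours of expression. In parallel, prepare unfused MEF2C, a noncleavable linear MEF2C-SUMO2 standard, and a fusion in which both SUMO-interacting motifs are mutated. Disabling only one can leave enough activity to put modified protein on the control beads. Expose an additional culture to 5 µM ML792 for four hours, which should eliminate true conjugates.

Extract in cold Tris-buffered saline supplemented with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. Recover the protein through its tag before blotting, as crude extracts can obscure modification. Probe for the tag and SUMO2/3, and calculate R = SUMO2/3 signal / tag signal. The modified fraction is roughly R(sample) / R(standard), although chains or multiple sites raise the estimate.

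The advice on MG132 rests on little evidence, and experience differs among laboratories. A protein that truly undergoes SUMO-dependent degradation may benefit from it. Before scaling up, therefore, compare vehicle, 20 µM MG132 for four hours, 30 µg/mL cycloheximide started 30 minutes earlier, and the two together. Measure R, total fusion, ubiquitin conjugates and free SUMO2/3 on gels that retain small proteins. A joint fall in R and free SUMO with steady total fusion points to depletion. Examine the pellet or a hot SDS extract in case conjugates have become insoluble. Include MG132 in the large preparation only if it clearly increases the signal.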